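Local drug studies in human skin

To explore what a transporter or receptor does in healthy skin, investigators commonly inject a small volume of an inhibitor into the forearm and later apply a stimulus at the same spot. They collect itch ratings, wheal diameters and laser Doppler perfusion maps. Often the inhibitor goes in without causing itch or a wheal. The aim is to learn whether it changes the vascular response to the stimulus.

First image the inhibitor by itself, against an equal volume of saline in the other arm. Symptoms cannot substitute for this, because vessels may dilate through nerve activity too weak to feel, or through direct action of the solution. As a guide, 100 µl of saline yields some 3 cm² of flare, and including 1 mg furosemide makes it about twice as large.

Record a 25 cm² field at baseline and every minute for ten minutes. Define flare as the connected area around the injection exceeding that site's baseline mean by two standard deviations. Take drug minus saline within each subject, preferably at two doses.

When the stimulus is added, deduct this difference from the drug-minus-saline difference at stimulated sites, using matched times. Only the remainder suggests altered responsiveness, and even that needs care because flares overlap.

Published findings are inconsistent, so establish the background in your own pilot. The guide figures are tentative and should not be carried over to other drugs, other routes or diseased skin.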